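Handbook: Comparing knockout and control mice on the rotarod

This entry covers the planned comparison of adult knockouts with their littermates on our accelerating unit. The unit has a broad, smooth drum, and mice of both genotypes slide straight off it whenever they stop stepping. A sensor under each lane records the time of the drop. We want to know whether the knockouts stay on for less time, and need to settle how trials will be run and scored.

Use ordinary fall latency. A second endpoint matters when mice cling to the rod and ride it through complete turns, because fall time then combines the periods before and after the first turn. Young adult Myt1l+/- mice on C57BL/6N, for example, differ from littermates mainly in the later period. On this drum, both groups drop as soon as they stop stepping. There is no later period to separate, and a second time would duplicate the first.

1. Bring the cages into the room about half an hour early, and have someone else code the genotypes. This lets the animals settle and keeps expectations from influencing handling.

2. Record each mouse's sex and weight. Both can affect performance, so readers will need to know how the groups compare.

3. Test the sensors and set one ramp for everyone, such as 4 to 40 rpm over 300 seconds. Latencies are comparable only when a given time corresponds to the same speed.

4. Spread the genotypes across lanes, and place every mouse facing the same way before starting. This prevents lane or placement effects from looking like genotype effects.

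5. Run until the mouse falls or reaches 300 seconds, and record that time. Mark trials that reach the limit, since those animals might have lasted longer.

6. Clean and dry the drum between runs, because urine and moisture change the footing.

7. Give three trials a day, at least 60 minutes apart, for two days. Rest limits fatigue, and repetition keeps one session from deciding the result.

8. Compare the groups with an analysis that accounts for repeated trials on each mouse, since those trials are not independent.

9. Report the difference in fall latency with its confidence interval, and describe the drum so that others can reproduce the test. Use the sensor's time as the sole endpoint.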